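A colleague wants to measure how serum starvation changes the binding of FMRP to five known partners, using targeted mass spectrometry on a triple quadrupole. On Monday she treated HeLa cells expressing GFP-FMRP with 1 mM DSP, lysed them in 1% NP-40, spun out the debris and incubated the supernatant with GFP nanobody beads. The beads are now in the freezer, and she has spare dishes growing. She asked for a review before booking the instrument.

Titrate DSP on the spare dishes, centering on 10 µM, before running any samples. FMRP sits in large RNA-protein assemblies, and 1 mM probably ties these into networks that leave with the debris. Her beads may hold only a small, unrepresentative remainder, which a sensitive instrument cannot correct.

She should test 0, 0.5, 1, 5, 10, 25, 50 and 100 µM in PBS for 30 minutes at room temperature, then quench for 15 minutes with 20 mM Tris, pH 7.5. Halving her dose a few times is unlikely to help, because it may be about 100-fold too high.

Next she should blot equal cell equivalents of pellet and supernatant under reducing conditions for the bait and one partner. The working dose is the highest before either pellet-to-supernatant ratio clearly exceeds its uncrosslinked value, in both fed and starved cells.

Evidence for this range is narrow, so her own blot should decide. She should also confirm crosslinking on a non-reducing gel and check whether partner recovery beats a pulldown without DSP.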